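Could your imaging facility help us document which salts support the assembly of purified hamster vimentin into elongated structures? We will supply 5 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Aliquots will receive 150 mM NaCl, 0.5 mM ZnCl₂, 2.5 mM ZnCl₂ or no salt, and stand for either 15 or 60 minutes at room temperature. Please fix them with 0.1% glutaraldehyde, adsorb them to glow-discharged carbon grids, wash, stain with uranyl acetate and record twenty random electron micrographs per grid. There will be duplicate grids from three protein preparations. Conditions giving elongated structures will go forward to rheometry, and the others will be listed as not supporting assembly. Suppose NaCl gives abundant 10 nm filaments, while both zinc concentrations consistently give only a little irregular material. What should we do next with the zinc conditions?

Abundant filaments in NaCl show that the protein is competent and that the grid procedure works for ordinary vimentin filaments. Agreement across three preparations and duplicate grids makes a bad batch or a single failed grid unlikely. Nor is the zinc likely to have been sequestered, since PIPES binds metals weakly and 0.1 mM DTT could take up only a fraction of even the lower dose.

The difficulty is how little material appears. Every aliquot contains the same amount of vimentin, roughly 0.27 mg/mL, so where has it gone in zinc? It may remain as small soluble units that are hard to resolve, in which case the grids should resemble the no-salt control. But a micrograph shows only what was pipetted, adhered to carbon and survived washing. Vimentin is negatively charged, and divalent ions can cross-link it into much larger structures. Thick fibres or bundles could settle in the tube, wash off the grid, or collect in a few masses that twenty small fields would miss. Glutaraldehyde would preserve such structures without ensuring their transfer, and the NaCl control says nothing about their recovery.

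Extensive assembly could therefore leave nearly empty grids, and it would do so reproducibly at both incubation times. Zinc would then be listed as inactive and excluded from rheometry even though it had produced elongated structures. Amorphous precipitation could leave equally empty grids, and the present evidence does not favour either outcome strongly. More micrographs would repeat the same losses, while turbidity alone would not distinguish fibres from clumps.

The zinc conditions should be held as unresolved and examined in solution. Both should be assembled directly in glass-bottomed chambers and viewed, unfixed and unwashed, by phase or differential interference contrast microscopy, including the chamber floor. Protein-free zinc buffer should be included to exclude mineral precipitate, and a parallel aliquot should be centrifuged, with pellet and supernatant run on a gel, to locate the protein. Any zinc condition showing elongated structures should then go forward to rheometry.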